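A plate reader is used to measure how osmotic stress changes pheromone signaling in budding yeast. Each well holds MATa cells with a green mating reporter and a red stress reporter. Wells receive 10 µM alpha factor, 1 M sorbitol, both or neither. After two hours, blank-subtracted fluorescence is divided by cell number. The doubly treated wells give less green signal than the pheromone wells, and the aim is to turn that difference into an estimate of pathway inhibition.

A well sums light from every cell, living or dead. If a fraction d is dead, the signal per cell is

S = (1 − d)L + dD,

where L and D are the mean signals of live and dead cells. Dead cells stop making reporter, so when their green signal is small, S ≈ (1 − d)L. Sorbitol with high-dose pheromone can push d to about a third, mimicking up to that much inhibition with no change in the survivors. In the red channel, D can be substantial because dead cells give spurious fluorescence.

Rearranging gives L = (S − dD)/(1 − d), but the reader measures neither d nor D. The practical solution is to make d small by using 0.75 M KCl, with which only several percent typically die.

Confirm this for your strain by staining all four conditions with 0.01% methylene blue at the start and at two hours. Calculate and report d as blue cells over several hundred counted. Include treated reporter-free wells, and if d remains large, measure live cells individually.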